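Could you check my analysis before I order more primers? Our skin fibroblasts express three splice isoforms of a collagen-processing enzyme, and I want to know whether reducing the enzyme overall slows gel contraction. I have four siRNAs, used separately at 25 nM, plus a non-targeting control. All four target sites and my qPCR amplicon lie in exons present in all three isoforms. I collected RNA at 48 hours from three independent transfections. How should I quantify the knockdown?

The standard approach is to read knockdown from a single qPCR assay, which falls short when an siRNA matches only one of several expressed isoforms. The unmatched ones often rise or fall as well, so each then needs its own measurement. Your siRNAs match all three, however, and your question concerns the enzyme overall. No isoform is being assumed to be spared, so the standard approach suits your experiment and your present primers will do.

First, confirm that your reference gene is stable and that both assays amplify with close to 100% efficiency. For each sample, subtract the reference Ct from the enzyme Ct to obtain ΔCt. Subtract the ΔCt of the matching non-targeting control to obtain ΔΔCt. The fraction remaining is 2^(−ΔΔCt).

Report that fraction for each siRNA, with its variation across your three transfections, and describe it as whole-gene knockdown. Then check whether contraction slows with several effective siRNAs and follows the depth of depletion, since an effect seen with only one could be off-target.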